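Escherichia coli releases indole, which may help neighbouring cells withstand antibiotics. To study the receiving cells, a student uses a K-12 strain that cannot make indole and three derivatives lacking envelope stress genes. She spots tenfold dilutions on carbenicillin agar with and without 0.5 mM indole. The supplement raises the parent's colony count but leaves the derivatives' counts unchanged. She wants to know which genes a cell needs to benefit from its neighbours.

Start with what produces a count. Let N(a,i) be the dilution-corrected viable count at antibiotic dose a and indole dose i. It equals the inoculum, multiplied by the fraction forming colonies with indole alone, multiplied by the fraction of those withstanding the antibiotic. Dividing by N(0,i) isolates the last factor. Comparing that with its value without indole gives protection:

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)].

P is a function of i, and a mutation can move its peak as well as lower it. A displaced curve and a flat curve can both give zero at 0.5 mM. The student's plates cannot distinguish them, and adjusting carbenicillin alone would still sample one indole dose. The procedure follows from this.

1. Make baselines comparable by finding a carbenicillin dose for each strain that inhibits sharply and similarly without indole.

2. Cross that dose and an antibiotic-free control with 0, 0.1, 0.25, 0.5 and 1 mM indole. If protection remains absent, add 0.05 mM, 2 mM if tolerated, and neighbouring carbenicillin doses.

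3. Keep i meaningful. Indole vapour protects, so enclose each concentration separately. Cells may consume small doses, so read at a fixed time, such as 24 hours.

4. Count dilution spots, since broth MICs can miss the effect. Calculate P, treating empty spots as detection limits and flagging doses where indole alone impairs growth.

5. Regrow isolated survivors without either compound and retest them, because stably resistant cells also enter N.

6. Compare entire curves. Reproducible protection anywhere shows that the gene is not strictly required. A displaced peak suggests an altered effective dose, and a reduced peak suggests a contribution. Only a flat curve across tolerated doses, restored by complementation, supports requirement within the tested range.

The evidence for displacement is qualitative and mostly concerns Pseudomonas aeruginosa with ampicillin. Her own curves must establish whether it happens in K-12, and in which direction.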